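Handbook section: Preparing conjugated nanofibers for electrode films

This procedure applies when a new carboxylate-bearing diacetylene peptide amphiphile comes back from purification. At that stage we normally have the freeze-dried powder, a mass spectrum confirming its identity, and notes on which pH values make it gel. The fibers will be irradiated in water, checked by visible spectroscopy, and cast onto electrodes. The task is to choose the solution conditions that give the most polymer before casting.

The customary move is to acidify until the sample gels, assuming that firmer assembly aligns the monomers. This can lower the polymer yield, probably because suppressing charge shifts the packing away from the geometry the reaction requires.

1. Prepare about 5 mM amphiphile at pH 7 with no added salt. Accept a freely flowing sample, because fibers can form without a gel.
2. Set companion samples to pH 5 and 9, because both too little and too much charge can hurt.
3. Collect spectra over 30 seconds to one hour of irradiation, so that slow reactions are also captured.
4. Integrate each spectrum between 400 and 700 nm and choose by this area. It tracks relative polymer formation, whereas a successful sample may merely thicken.
5. Log A640/A530, since high values mark the ordered blue form. Neither optical measure is a percent conversion.
6. Narrow the pH range around the best sample. Repeat for any new sequence, salt or lamp, because support for pH 7 is limited to a single amphiphile.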